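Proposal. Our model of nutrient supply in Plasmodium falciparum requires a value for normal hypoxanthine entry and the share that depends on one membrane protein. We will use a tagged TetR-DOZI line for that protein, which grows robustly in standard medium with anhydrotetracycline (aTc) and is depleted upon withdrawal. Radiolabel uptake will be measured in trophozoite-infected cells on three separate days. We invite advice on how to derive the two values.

Review. Both values depend on what is called normal, and the only material on offer has been modified. Where making a reference moves it in the same direction as the treatment, the treatment's effect is undercounted. In weathering experiments, freshly crushed rock can give higher extraction yields than weathered rock, probably because crushing creates reactive surfaces. Subtracting it can erase the evidence of new minerals.

The corresponding risk is that the line already transports poorly on aTc, probably through incomplete restoration of translation, though the tag might also contribute. The model would then receive too low a normal rate and too small a share for this protein.

Robust growth offers no assurance. Equal uptake with and without aTc may mean that both arms are defective, and a ratio that cancels their defect cannot show that normal protein levels are unnecessary. I recommend measuring initial uptake per cell in the unmodified parent and the engineered line, each with and without aTc, at matched stages. Take the normal rate from the untreated parent, and report both engineered arms against the matching parent, with confidence intervals. If they are equally low, obtain a knockout, inducible if necessary, before assigning the protein a share.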